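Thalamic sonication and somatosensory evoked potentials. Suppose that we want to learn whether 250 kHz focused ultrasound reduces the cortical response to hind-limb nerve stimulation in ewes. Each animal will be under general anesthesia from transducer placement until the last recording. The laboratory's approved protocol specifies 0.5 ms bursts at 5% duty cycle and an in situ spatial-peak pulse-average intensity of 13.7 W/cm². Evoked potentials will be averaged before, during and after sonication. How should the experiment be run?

The established intensity is the right one for this experiment. Individual dose reduction is needed when ewes are sonicated awake, because most then show head shaking or sudden movement at this setting. These animals are anesthetized for every exposure, so there is no waking behavior to disturb and none against which to adjust a dose. This holds whatever causes the reactions in awake sheep.

The procedure is as follows.

1. Calibrate the transducer in degassed water with a hydrophone. In situ intensity through sheep skull at 250 kHz is estimated as 0.256 times the free-water value, so the required output is 13.7 ÷ 0.256, or about 53.5 W/cm².

2. Set the pulsing. Bursts of 0.5 ms repeated 100 times per second give a 5% duty cycle. Confirm that the planned duration falls within the protocol's heating limits.

3. Induce anesthesia and let it stabilize. Monitor depth, temperature, ventilation and circulation throughout, since changes in these can alter evoked potentials.

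4. Clip the wool, apply coupling gel without trapping air, and aim at the thalamus opposite the stimulated limb, using the animal's own images.

5. Place the recording and stimulating electrodes. Hold the nerve stimulus constant and collect baseline averages until they are reproducible.

6. Sonicate at the specified intensity while continuing the same nerve stimulation. Average the same number of sweeps as at baseline.

7. Continue recording afterward to follow recovery, and allow the baseline to return before starting another block.

8. Include off-target and no-ultrasound blocks in random order. These separate an effect at the target from general effects of sonication and from anesthetic drift.

9. Measure amplitude and latency by the same rules in all blocks, and compare conditions within each animal.

Report both the free-water and estimated in situ intensities, and run all the ewes at 13.7 W/cm² as specified.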